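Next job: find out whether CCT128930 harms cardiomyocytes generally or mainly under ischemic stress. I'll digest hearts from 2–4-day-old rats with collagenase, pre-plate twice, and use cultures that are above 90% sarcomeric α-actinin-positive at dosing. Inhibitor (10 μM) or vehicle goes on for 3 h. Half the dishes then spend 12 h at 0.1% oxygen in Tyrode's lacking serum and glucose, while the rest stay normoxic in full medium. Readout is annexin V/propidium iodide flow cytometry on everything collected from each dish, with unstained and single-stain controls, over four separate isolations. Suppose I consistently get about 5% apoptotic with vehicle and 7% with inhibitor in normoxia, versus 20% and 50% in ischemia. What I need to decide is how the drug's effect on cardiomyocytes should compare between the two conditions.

The first thing I'd check is whether the extra dying cells are really cardiomyocytes, since annexin V and propidium iodide don't identify cell type. Contaminating fibroblasts could be sensitive to Akt inhibition during ischemia. However, they make up less than 10% of the culture at dosing, and should expand little in 3 h of pretreatment followed by 12 h without serum, glucose or much oxygen. Even if the drug took every one from healthy to apoptotic, that would supply only about 10 of the 30 extra percentage points. To explain the whole effect, they would need to be roughly threefold enriched among your events, which is unlikely when you collect everything from each dish.

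Harvesting could also matter, because detaching myocytes can damage membranes and produce annexin staining. Your 5% normoxic baseline suggests that this damage is modest, and vehicle-treated ischemic cells undergo the same handling. Stressed cells may be more fragile, but handling would have to injure an additional third or so of the drug-treated population selectively to create this result. Real injury before harvest is much more likely.

The comparison also holds on either scale. In normoxia, the inhibitor adds 2 percentage points, a 1.4-fold increase, whereas in ischemia it adds 30 points, a 2.5-fold increase. Among cells that would otherwise have remained non-apoptotic, it affects about 2% versus 38%.

With those numbers, I'd conclude that 10 μM CCT128930 harms cardiomyocytes mainly under simulated ischemia, with little apoptotic effect in normoxic full medium over this period. Report the drug-by-condition interaction across the four isolations, and describe the stress as combined oxygen, glucose and serum deprivation, since that is what you tested. Fibroblasts could shift the exact size of the effect, but not that conclusion.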